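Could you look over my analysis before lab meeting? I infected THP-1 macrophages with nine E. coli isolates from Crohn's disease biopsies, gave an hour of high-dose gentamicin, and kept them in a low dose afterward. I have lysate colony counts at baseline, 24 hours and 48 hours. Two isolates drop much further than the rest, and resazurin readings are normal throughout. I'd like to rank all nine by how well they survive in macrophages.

Your counts arise from bacteria that are both alive and still inside cells. Any that exit alive die in the gentamicin, so your bottom two could simply be frequent leavers. Resazurin can read normally while scattered dying macrophages eject bacteria.

Repeat the infection with separate wells per time point. Two hours before harvest, wash twice, plate the last wash to check carryover, and add antibiotic-free medium. At harvest, plate the entire supernatant (S), then that well's lysate (L).

Make sure S isn't inflated by growth. For all nine isolates, incubate macrophage-free supernatant and plate it at intervals, since optical density can miss the first divisions. Shorten the window if counts rise within it.

Using your new baseline counts (L0), rank by L/L0, and show release, S/(S+L), and total recovery, (S+L)/L0, alongside. If those two isolates release little across several windows, clearance is a reasonable reading. If they release a lot, this assay can't label them poor survivors, even if adding S leaves them last, because earlier leavers were already killed.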